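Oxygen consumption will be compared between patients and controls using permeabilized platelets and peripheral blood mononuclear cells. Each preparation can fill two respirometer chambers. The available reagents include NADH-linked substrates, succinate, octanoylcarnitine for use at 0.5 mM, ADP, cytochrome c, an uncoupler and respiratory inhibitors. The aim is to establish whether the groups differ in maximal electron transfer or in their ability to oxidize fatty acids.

A maximum read after adding every fuel could be too low, because octanoylcarnitine can inhibit these cells once they are uncoupled. That drop could also be mistaken for defective fat oxidation.

Capacity will therefore be the uncoupled rate on pyruvate, malate, glutamate and succinate alone, less antimycin-resistant consumption. Fatty acid oxidation will come from a parallel, coupled run, as the rise produced by octanoylcarnitine and cytochrome c over ADP plus 0.1 mM malate. Since the inhibition has no established size, a vehicle-controlled pilot will estimate it.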